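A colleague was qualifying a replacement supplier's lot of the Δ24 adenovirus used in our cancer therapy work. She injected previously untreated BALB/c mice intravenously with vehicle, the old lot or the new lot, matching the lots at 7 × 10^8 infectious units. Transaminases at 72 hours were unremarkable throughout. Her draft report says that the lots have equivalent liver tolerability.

The conclusion is premature. Lots matched for infectivity can contain different amounts of capsid, and the enzyme rise accompanying capsid-associated Kupffer cell loss can resolve before 72 hours. She should obtain particle counts and compare ALT, AST and LDH in all arms at roughly 12 hours as well as 48–72 hours. The later measurement remains necessary because damage linked to viral expression in the liver can be severe. The early-only pattern of some vectors in BALB/c mice is not seen everywhere, so she should verify the time course locally.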